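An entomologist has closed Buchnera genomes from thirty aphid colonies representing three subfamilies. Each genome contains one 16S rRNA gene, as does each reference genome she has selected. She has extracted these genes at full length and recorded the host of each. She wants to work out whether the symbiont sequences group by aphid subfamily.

A hasty tree can count one symbiont as several lineages when its genome carries divergent 16S copies. Whether that can happen here follows from how the tips arise.

A genome with k copies can contribute up to k different sequences. If those copies fall in separate clades, a tip's position depends partly on which copy was sampled. Uneven sampling among hosts can then create or erase apparent specificity. That is why sequences from bacteria such as Endozoicomonas need sorting by copy type.

For these genomes, including the references, k equals one. Each supplies exactly one tip, and a difference between tips is a difference between genomes. There are no copy types to separate, and discarding divergent sequences would only remove real diversity.

She should therefore align all the good sequences together with suitable outgroups and infer the phylogeny as usual. After assessing support and stability across inference methods, she can map subfamilies onto the tips. A robust clade confined to one subfamily and drawn from several colonies is evidence of association with that host group.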